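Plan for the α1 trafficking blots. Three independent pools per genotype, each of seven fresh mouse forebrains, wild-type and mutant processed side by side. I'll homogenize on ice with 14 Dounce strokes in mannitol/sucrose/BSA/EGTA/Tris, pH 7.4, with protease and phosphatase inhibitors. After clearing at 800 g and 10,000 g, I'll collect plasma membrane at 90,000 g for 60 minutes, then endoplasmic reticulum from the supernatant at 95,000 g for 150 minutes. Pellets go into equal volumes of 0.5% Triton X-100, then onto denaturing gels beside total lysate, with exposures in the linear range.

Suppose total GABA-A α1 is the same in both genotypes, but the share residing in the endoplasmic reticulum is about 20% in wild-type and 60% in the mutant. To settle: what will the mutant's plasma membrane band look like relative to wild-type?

Differential centrifugation sorts particles by how fast they sediment, and homogenization breaks both plasma membrane and endoplasmic reticulum into vesicles of overlapping size. An hour at 90,000 g is essentially a standard microsome spin, so it will pellet most of both. The second spin, at barely higher force, will collect only the small vesicles left over.

With clean separation, the mutant band would be about half of wild-type, since the share outside the reticulum falls from 80% to 40%. Here, retained α1 will land in the same pellet as surface α1. Processing the genotypes together cannot rescue this, because the mixing erases the very difference I want.

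I therefore expect the mutant's "plasma membrane" band to look roughly like wild-type. It could even be stronger, because the 10,000 g spin discards synaptosomes carrying much of the surface receptor.

I'll separate the membranes on a density gradient instead, checking fractions for Na/K-ATPase and calnexin, or use surface biotinylation of fresh slices. Endo H sensitivity of α1 would give an independent measure of retention.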